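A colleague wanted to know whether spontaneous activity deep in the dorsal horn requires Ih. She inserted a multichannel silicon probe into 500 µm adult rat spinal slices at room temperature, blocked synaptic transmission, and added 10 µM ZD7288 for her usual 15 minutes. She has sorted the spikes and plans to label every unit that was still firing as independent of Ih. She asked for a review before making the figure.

Those labels would be premature. In such thick, cool tissue, ZD7288 can take 70–90 minutes to block Ih almost completely, so dependent cells may still fire at 15. She should repeat the recordings with 90 minutes of drug and compare the last five with the rate in synaptic blockers alone. Because that timing rests on few cells, she should ideally voltage-clamp some neurons at the probe's depth, with the same temperature and flow, and adopt the exposure at which block of the current levels off near completion.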